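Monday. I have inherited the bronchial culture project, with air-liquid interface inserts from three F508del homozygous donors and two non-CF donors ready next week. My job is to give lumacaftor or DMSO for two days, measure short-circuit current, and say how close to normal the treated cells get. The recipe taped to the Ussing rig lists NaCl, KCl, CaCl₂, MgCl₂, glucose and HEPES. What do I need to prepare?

I should add phosphate to both chamber solutions and keep sodium on the apical side, since the benefit depends on it. I'll swap 4.9 mM KCl for 1.24 mM K₂HPO₄ plus 2.4 mM KH₂PO₄, then adjust the warmed solution to pH 7.4.

The taped recipe has no phosphate, which could cost me over half the rescued current. Would dividing by my non-CF donors cancel that? No, their current should barely change, so only my numerator would shrink and lumacaftor would look weaker. Every insert, including the DMSO controls, gets the revised saline.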